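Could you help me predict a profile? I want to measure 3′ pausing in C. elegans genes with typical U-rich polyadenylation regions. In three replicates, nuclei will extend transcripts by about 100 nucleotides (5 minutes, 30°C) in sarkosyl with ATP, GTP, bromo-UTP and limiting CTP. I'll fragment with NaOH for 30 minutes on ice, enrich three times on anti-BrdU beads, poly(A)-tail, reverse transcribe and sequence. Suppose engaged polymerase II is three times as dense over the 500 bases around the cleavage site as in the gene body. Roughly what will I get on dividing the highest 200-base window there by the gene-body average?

You should get roughly 3, perhaps slightly more because choosing the highest window favours upward noise.

Read density follows engaged polymerase density. A 100-nucleotide run-on shifts and softens the edges of a 500-base plateau, but leaves room for a 200-base window at full height.

The U-rich sequence could inflate the peak if capture depended strongly on bromouridine content. However, a 100-nucleotide extension contains roughly 25–30 bromouridines in the gene body and perhaps 40 near the cleavage site. Even after fragmentation, both usually carry ample label to bind the beads through three rounds, so the extra uridines add little recovery. The ratio should reflect the real threefold accumulation.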